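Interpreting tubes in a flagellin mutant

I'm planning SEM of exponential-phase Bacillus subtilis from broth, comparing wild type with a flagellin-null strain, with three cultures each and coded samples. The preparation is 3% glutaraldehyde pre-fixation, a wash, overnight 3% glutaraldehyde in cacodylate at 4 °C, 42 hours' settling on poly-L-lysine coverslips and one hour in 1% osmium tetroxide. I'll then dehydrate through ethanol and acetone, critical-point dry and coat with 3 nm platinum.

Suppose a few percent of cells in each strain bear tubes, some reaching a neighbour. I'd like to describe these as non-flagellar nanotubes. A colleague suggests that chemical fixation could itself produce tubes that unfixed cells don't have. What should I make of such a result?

Secondary electrons report the shape of a platinum-coated surface, so any thin strand that survives drying can appear, whatever its composition. Flagella are the obvious rival, and the mutant removes them. If the wild-type tubes were simply flagella or flagellar bundles, they would disappear in the null strain instead of persisting at a similar frequency.

The fixation concern has a basis, since glutaraldehyde crosslinks protein but immobilises lipid poorly, and fixed membranes can bleb. To explain this result, however, fixation would have to drive membrane through a thick Gram-positive wall and extend it into long, narrow tubes while rapidly crosslinking the cell and inactivating its wall-degrading enzymes. Rounded blebs and surface damage are more likely products. Membrane tubes are also known to occur on unfixed B. subtilis, so fixative is not needed to make them. It might alter their number or shape, but is unlikely to account for their existence. The 42-hour settling adds little risk, because the cells are already fixed and cannot grow or respond to the polylysine.

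Extracellular polymer can also collapse into strands during dehydration. Washed exponential-phase broth cells should carry little matrix, and critical-point drying limits surface-tension damage. If there were no tubes and only dried material, the expected picture would be tapering, branching threads or webs, especially where cells crowd together. Discrete structures of fairly even width, emerging from a few otherwise clean cells, fit that explanation poorly.

The result would therefore support the description "non-flagellar nanotubes", as a morphological term, with the frequency reported for this preparation. Fixation is an unlikely explanation. The images would not establish an open channel, transfer between neighbours, or that the cells bearing tubes were healthy, since dying cells can extrude them. Those further claims would need live membrane imaging with viability and transfer markers.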